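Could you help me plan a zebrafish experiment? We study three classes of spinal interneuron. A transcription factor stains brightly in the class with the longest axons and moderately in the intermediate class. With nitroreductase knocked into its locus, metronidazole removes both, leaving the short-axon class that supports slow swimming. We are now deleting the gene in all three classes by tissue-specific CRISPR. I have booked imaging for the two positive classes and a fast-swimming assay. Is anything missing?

Add the short-axon class and slow swimming. Those cells may make too little nitroreductase to die, yet enough factor to depend on it. Measure their transcript by fluorescent in situ hybridization, subtracting background and checking specificity in mutants lacking the probed region.

If it is present and axon length follows expression, predict shorter axons in all three classes, with the shortest falling below its normal range. Score the regularity of slow swimming, since larvae may still swim but less well. This extrapolates from one mouse factor, so estimate the size with a pilot.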